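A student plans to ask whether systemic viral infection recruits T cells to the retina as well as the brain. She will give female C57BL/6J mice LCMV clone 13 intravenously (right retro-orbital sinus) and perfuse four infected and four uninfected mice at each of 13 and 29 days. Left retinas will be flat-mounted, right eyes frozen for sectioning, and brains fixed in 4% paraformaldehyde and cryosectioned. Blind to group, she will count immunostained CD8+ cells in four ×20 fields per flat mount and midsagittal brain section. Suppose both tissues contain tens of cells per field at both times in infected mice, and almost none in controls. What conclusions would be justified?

She could conclude that systemic LCMV clone 13 infection brings CD8+ cells, most plausibly T cells, into the retina as well as the brain by day 13, and that both tissues still contain them at day 29.

Tens of cells per field against almost none is a large effect, convincing with four mice per group when each mouse is treated as one replicate. Counting was blind, and perfusion removes most freely circulating cells.

An injection behind the eye could cause local injury or extra exposure to virus, but it was given on the right, and the counted flat mounts come from the left. The inoculum drains into the venous circulation, so the left retina encounters virus through the bloodstream, as the brain does. The injection site therefore does not explain these counts, although it should be stated alongside any pictures of right-eye sections.

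The counts do not establish antigen specificity or whether the same cells persist, but they answer her question: the retina shares in the recruitment seen in the brain.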